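A materials chemist would naturally assume that if bare nanotubes withstand heating in oxygen, the weight lost by polyamine-coated tubes must be coating. But coated tubes probably burn early, inflating the estimate. Measuring nitrogen, which comes almost entirely from the polymer, avoids this.

A seaweed processor may likewise weigh a calcium precipitate and call it alginate. After mild extraction, much of it is something else, as analysis of its sugars reveals. Both measurements respond to more than the substance they are named for.

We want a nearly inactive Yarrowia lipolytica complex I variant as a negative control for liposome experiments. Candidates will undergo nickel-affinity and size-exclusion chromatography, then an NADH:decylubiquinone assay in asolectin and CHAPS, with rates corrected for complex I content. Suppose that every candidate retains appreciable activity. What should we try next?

Again, a whole signal is being assigned to one source. Any other source raises it, and dominates when the intended one is weak.

| Part | Nanotubes | Seaweed | Our assay |
|---|---|---|---|
| Total | Weight lost | Pellet mass | NADH oxidised |
| Target | Coating | Alginate | Complex I |
| Extra | Probably tube carbon | Other solids | NDH2 |
| Specific measure | Nitrogen | Sugars | Deamino-NADH oxidised |

NDH2, the yeast's alternative NADH dehydrogenase, is known to persist through both columns to a varying degree. It makes inactive variants seem active and piericidin-resistant, so we might discard a perfect control.

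Before making more mutants, retest these with 200 µM deamino-NADH, which NDH2 scarcely uses, with and without 1 µM piericidin A. Choose a candidate whose rate is unchanged by the inhibitor and matches inhibited wild type. Make that comparison before any content correction, since a quarter of normal content would quadruple the background. Keep deamino-NADH as the donor in the liposome experiments too.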